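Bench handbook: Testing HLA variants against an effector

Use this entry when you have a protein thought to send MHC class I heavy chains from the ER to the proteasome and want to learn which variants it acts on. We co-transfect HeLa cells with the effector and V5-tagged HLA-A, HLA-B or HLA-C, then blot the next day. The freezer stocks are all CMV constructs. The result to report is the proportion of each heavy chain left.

Each band reflects a balance between synthesis and removal, and removal relies on cellular machinery that transfection does not increase. CMV-driven heavy chain can therefore remain largely stable even while bound to effector. Overload is the likely explanation, though it has not been directly established.

1. Transfer the heavy chains to SFFV U3 vectors, because reducing synthesis matters most. Retain CMV for the effector.
2. Set substrate dose first, testing 50 to 500 ng per well in six-well plates. Keep total DNA equal so that transfections are comparable.
3. Include an unrelated V5 protein in the same backbone to correct for nonspecific effects. Report the heavy chain's plus/minus-effector ratio divided by this protein's ratio.
4. Use the lowest dependable dose at which that value has stopped falling, since continued decline signals masked degradation.
5. Adjust effector afterward, because too much blurs differences between variants.
6. Perform a chase that includes a known sensitive variant. Surface staining can miss destruction of new chains.
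7. Reserve CMV substrates for co-immunoprecipitation, which benefits from persistent complexes but demonstrates only binding.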